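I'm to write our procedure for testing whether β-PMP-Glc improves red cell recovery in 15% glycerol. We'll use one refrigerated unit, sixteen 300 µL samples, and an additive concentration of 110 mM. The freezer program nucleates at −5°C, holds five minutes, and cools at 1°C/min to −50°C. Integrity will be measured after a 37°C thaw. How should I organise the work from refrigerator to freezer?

Donor variation is what everyone will ask about, but treated and control cells all come from one unit.

What the brief leaves open is how long, and how warm, the cells sit with the additive. A substance meant to act on ice looks as though it should work the moment it's dissolved. Yet its net effect on cells can depend on that earlier contact, even to the point of reversing. Perhaps uptake or membrane interaction takes warmth and time. Nobody knows, so I can't calculate an interval.

My instinct would be to keep refrigerated blood on ice and work fast. The glycerol controls wouldn't care, but the treated tubes would suffer, and I'd report that the compound damages cells when my schedule was responsible.

At 110 mM, this inhibitor costs 10–20 points against glycerol alone if incubation is cold or skipped, and gains about as much after 5–10 minutes at room temperature. So I'll bring cells and solutions to room temperature, stagger the additions, and give each tube ten minutes before it goes to −5°C. I won't let tubes queue, since thirty minutes is already past the peak. Nor will I start cautiously at half strength, because 55 mM can also do worse than control.

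The window rests on limited evidence, so my first runs will cover 0, 5, 10 and 30 minutes, warm and on ice, each beside a glycerol control. Unfrozen cells can look fine after an unsuitable exposure, so I'll fix the final timing by post-thaw integrity.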